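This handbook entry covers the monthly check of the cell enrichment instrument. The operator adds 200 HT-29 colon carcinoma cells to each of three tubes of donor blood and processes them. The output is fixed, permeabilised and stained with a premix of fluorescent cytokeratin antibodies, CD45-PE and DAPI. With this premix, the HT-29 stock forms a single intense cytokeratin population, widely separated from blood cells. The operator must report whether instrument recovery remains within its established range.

The reference cells are uniformly bright with the existing premix. Direct conjugates miss cells when cytokeratin is scarce, which calls for unlabelled primaries and a subclass-specific fluorescent secondary. That condition is absent here.

1. Use the premix as usual, because extra brightness adds little when cells are already clearly visible.
2. Score cells positive for DAPI and cytokeratin but negative for CD45, because this excludes leukocytes and anucleate debris.
3. Compare 100 × detected / 200 with the established percentage range, because a shortfall with normally bright staining points to cell loss.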